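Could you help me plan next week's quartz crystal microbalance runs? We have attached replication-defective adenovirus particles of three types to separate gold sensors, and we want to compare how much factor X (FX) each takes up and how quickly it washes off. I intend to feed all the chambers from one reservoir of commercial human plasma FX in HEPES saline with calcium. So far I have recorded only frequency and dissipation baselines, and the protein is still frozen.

Start by treating the thawed FX with the covalent inhibitor GGACK at 125 µM for 30 minutes on ice. Dialyze it cold against your measurement buffer, measure its concentration, and only then fill the reservoir. Plasma preparations can harbor active factor Xa, whose interference depends on adenovirus type, so a common feed could still create spurious differences. The warning comes from unquantified experience with surface plasmon resonance, but your particles would meet the same enzyme. Confirm inhibition with a chromogenic Xa substrate, and gauge any artifact by running mock-treated FX on spare, freshly coated sensors.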